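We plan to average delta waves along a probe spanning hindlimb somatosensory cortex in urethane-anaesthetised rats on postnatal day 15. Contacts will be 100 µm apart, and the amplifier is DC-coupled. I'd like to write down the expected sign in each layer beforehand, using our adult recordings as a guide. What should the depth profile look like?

Most people would ask whether the amplifier's high-pass filter distorts such slow waves, but DC coupling removes that concern.

Think instead about your guide, which was drawn from one kind of specimen for use on another. A boundary that looks fixed may depend on a property that the two don't share, and you end up predicting the familiar kind. Polymer chemists find this with poly(lactic acid): a plasticiser lets ordered crystals grow at temperatures where the pure material makes disordered ones, so the usual temperature boundary misidentifies them.

Your boundary is the adult reversal, an abrupt one near 400 µm, with the largest negativity in layer V. Using it, you would place the sign change 350–500 µm too high, and might reject good penetrations as misplaced.

At day 15 the layers have roughly their adult thickness, so there is nothing to scale. What's missing is strong synaptic current in the middle layers, leaving a layer VI generator in charge. Write down positive waves in the upper layers, a gradual reversal at about 750–900 µm in IV–V, and the greatest negativity in VI. Expect much weaker signals, with some pups barely reversing. Align to the pia, and if a profile is ambiguous, compute current source density, which should show mainly deep sinks.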